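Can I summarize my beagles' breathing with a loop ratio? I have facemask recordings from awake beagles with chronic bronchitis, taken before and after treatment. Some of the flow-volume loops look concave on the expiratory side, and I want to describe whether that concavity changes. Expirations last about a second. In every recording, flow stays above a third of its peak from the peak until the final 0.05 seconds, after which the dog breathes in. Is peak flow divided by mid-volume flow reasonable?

Best answer: Yes, that ratio suits your recordings and your question.

Loops become misleading when a dog empties most of its breath at once and spends the rest of expiration releasing very little air, as can happen with severe bronchial collapse. A volume axis squeezes that slow phase into a corner, so it has to be measured against time. Your beagles, however, keep flow above a third of peak until the last twentieth of expiration. There is no prolonged slow phase for the loop to conceal.

Go ahead and pick five to ten steady breaths per visit, with a good mask seal and a correct zero. Integrate flow to get volume. For each breath, divide peak expiratory flow by the flow at the point where half the tidal volume has been exhaled. Take the median for each visit and compare each dog with itself, keeping the loops beside the numbers. A deeper mid-expiratory scoop raises the ratio.

Report the result as a change in loop shape. Bronchitis can cause scooping, and these recordings cannot rule out coexisting collapse.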